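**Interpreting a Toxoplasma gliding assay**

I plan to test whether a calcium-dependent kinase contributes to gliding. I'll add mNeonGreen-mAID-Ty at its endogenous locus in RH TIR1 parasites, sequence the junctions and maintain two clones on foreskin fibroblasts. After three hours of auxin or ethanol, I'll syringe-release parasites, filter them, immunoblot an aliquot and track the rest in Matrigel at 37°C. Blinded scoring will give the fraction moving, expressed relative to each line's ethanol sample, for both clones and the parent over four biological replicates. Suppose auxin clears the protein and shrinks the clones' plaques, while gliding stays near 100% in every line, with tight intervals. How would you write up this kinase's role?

A negative result first depends on the kinase being absent when movement is measured. The immunoblot samples the same harvest that is tracked, and substantial resynthesis during a short recording is unlikely. A trace below detection could still suffice for an enzyme, although smaller plaques show that depletion has functional consequences. Those plaques need not conflict with normal gliding, because they integrate days of invasion, replication and egress. Effects of auxin itself are covered by the parent.

The normalization leaves a larger gap. Setting each ethanol sample to 100% assumes that the tagged kinase works normally without auxin. A bulky fusion could disturb localization or activity, and a degron can lower abundance before induction. If tagging had already removed the contribution to gliding, auxin would have little left to take away. As a purely illustrative case, 40% of parental parasites and 10% of tagged parasites might move under both treatments, yet every line would read 100%. Both clones carry the same tag, so their agreement cannot exclude this. The plaque response makes a completely inactive fusion unlikely, but growth and gliding could require different amounts of kinase.

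The endpoint also limits the claim. The fraction moving measures whether parasites start gliding, so those travelling slowly or stopping early could still count as normal. Syringe release likewise bypasses natural egress, leaving that possible role untested.

Before writing, compare the raw moving fractions of the ethanol-treated clones with the parent, using the data already collected. If they match, it is reasonably safe to write that the kinase supports the lytic cycle, while acute depletion does not detectably reduce the proportion of parasites gliding in Matrigel. If the clones start lower, report a possible tagging defect and leave the gliding role unresolved. A hidden baseline defect is probably the less likely outcome, but the normalized values cannot exclude it.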